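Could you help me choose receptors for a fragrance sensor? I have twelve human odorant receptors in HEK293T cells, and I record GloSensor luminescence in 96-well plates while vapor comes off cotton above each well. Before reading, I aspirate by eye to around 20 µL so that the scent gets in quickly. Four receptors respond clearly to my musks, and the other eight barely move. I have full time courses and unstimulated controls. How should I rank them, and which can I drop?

Repeat the panel with a measured 50 µL in every well before you drop any receptor. Although a shallow layer shortens the diffusion path, expect it to cost about two thirds of the peak at 20 µL, even with hydrophobic musks. Your eight quiet receptors may include useful ones, and aspirating by eye adds volume differences that could reorder the rest.

Load for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent. Set the volume by pipette, suspend the cotton clear of the liquid, and allow 20 minutes in the reader. Apply 150 µL of aqueous odorant, initially 100 µM, and read every five seconds for an hour. Include wells with forskolin on the cotton. It is nonvolatile, so a response there suggests leakage.

Subtract each receptor's unstimulated trace at the same volume, then rank the peaks over three independent experiments. Avoid ranking on fold change alone, which flatters dim wells.

The evidence for 50 µL is narrow, so also try 60 and 70 µL with one good responder, provided the cotton stays clear.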